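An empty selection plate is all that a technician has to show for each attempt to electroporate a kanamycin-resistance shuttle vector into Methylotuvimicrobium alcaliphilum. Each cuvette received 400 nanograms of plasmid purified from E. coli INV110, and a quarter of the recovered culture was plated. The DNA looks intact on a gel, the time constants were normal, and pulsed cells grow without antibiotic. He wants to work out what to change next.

Remake the plasmid in a Dam⁺ Dcm⁺ host such as TOP10 before changing the pulse. To see why, follow the DNA:

Expected colonies = molecules added × fraction entering viable cells × fraction surviving inside × fraction establishing × fraction plated.

Voltage chiefly affects entry and viability. INV110 leaves Dam and Dcm sites unmethylated, which may expose them to cutting in this species. If DNA survival approaches zero, so does the product, however good the pulse. That mechanism is unproven and the evidence sparse, so check by pulsing 400 nanograms from each host side by side.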